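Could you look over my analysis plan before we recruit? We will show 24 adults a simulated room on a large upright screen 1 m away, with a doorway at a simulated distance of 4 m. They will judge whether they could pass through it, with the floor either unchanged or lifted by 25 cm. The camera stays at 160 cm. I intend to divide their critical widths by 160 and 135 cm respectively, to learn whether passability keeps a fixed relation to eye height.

Keep those ratios, but add a measured denominator. Your numbers assume that people feel level with the vanishing point. They may be far off it, and their perceived eye level may rise with the floor, so your 25 cm could feel considerably smaller and mimic a scaling failure.

After the passability trials, redisplay both rooms in random order with a 90 cm doorway, preserving posture and viewing position. Ask each adult to bring a thin horizontal line to their perceived eye level. Average eight settings per room, four starting high and four low, and include a blank screen to check for general bias.

Measure from that room's doorway base up to the mean line on the screen. Multiply by simulated distance over screen distance, which is four for you, to obtain subjective eye height. Divide that person's critical width by the result.

Publish both ratios, with confidence intervals for the within-person floor effect. Subjective scaling has only modest support, and this comparison will show how well it holds on your display.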